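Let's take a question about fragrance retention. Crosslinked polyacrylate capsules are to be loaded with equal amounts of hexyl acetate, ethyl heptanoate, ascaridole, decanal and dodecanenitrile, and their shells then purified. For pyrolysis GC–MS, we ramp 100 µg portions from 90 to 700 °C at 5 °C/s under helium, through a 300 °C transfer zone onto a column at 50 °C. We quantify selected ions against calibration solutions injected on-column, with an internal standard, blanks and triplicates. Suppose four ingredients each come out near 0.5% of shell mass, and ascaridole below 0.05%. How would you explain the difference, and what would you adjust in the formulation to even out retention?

Before we explain the difference by retention, we need to ask whether each ingredient survives the measurement. The two esters, the aldehyde and the nitrile can largely evaporate from the shell and reach the column intact. Ascaridole, however, is an endoperoxide, and its weak oxygen–oxygen bond breaks on heating, with rearrangement to isoascaridole and other products becoming important from roughly 150 °C. Our ramp passes that temperature in about 12 seconds, while the crosslinked polymer may still be holding the compound, and whatever escapes must then cross a 300 °C transfer zone.

Our calibration solutions avoid both hot stages because we inject them on-column. We would therefore compare a largely intact standard with a largely decomposed sample, whose products have different retention times and spectra. A stable internal standard cannot correct for this selective loss, and triplicates will only reproduce it. We could obtain a tenfold deficit even if all five ingredients were retained equally.

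To find the true content, we should extract ground shells with a cool swelling solvent and use cool on-column GC or liquid chromatography, checking spike recovery and extracting until no more comes out. Running ascaridole-spiked blank shells through the pyrolyser would show how much that method destroys.

The low reading is most likely due to thermal decomposition during analysis and leaves the real retention unknown, so we should adjust nothing in the formulation yet.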